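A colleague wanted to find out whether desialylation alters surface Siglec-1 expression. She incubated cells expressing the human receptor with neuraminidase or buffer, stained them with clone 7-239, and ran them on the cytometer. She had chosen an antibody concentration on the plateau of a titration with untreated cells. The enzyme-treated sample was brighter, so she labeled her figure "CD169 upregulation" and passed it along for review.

Repeat the comparison with clone 7D2 before claiming upregulation. Sialic acids on a cell can mask its own Siglec-1 from 7-239, despite that antibody's nanomolar binding, so removing them should brighten the stain without adding receptor. Her plateau does not establish that every receptor was labeled. Although 7D2 is also a ligand-blocking antibody, it responds only slightly to desialylation and is the better guide to abundance.

She should titrate both clones on treated and control cells, stain in separate tubes, and verify digestion by a drop in MAL-II lectin binding. After subtracting background, she should divide the treated median by the control median for each clone.

If the 7D2 ratio stays near one and the 7-239 ratio reproducibly exceeds it, the figure should read "Increased CD169 accessibility." If both climb substantially, an expression change needs an independent test, such as surface biotinylation and immunoblotting. Evidence for this clone difference comes from a single engineered line, so she must establish its size in hers.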